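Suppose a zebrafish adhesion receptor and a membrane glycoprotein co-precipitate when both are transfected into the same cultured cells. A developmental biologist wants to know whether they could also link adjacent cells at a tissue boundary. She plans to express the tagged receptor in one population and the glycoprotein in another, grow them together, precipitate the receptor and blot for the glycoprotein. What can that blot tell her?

A co-precipitation band reports only complexes that form in the cells supplied and survive washing. A blank from receptor-only cells therefore leaves open what cells carrying both proteins would capture.

That gap can matter. Overexpressed β8 integrin in HEK-293T cells detectably recovers a neighbour's neuropilin 1 only when its own cells also express neuropilin 1. This rests on unquantified blots of one pair, so the fish proteins need their own test.

It follows that she should add a mix of receptor-plus-glycoprotein cells with glycoprotein-only neighbours. Two sources of glycoprotein now exist, so the neighbours need a distinguishable version, such as an orthologue with a specific antibody. That antibody might cross-react, so she repeats the mix with empty-vector neighbours. Binding might follow lysis, so she also precipitates from separately prepared, pooled lysates. Each signal is divided by receptor recovered.

A comparable control band prevents an intercellular claim. If only the added mix is positive, she should report evidence for an intercellular complex requiring glycoprotein in the receptor cells, with protein or plasmid transfer not excluded.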